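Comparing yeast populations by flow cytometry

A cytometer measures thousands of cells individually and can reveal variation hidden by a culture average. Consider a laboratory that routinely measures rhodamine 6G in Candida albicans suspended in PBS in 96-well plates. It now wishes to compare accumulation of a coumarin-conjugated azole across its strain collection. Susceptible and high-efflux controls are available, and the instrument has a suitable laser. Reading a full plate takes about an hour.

Load the azole into cultures growing in rich medium. The detector has no bearing on what cells accumulate, and the buffer used for rhodamine can leave every strain near autofluorescence, falsely suggesting resistance throughout the collection. Adding glucose does not solve this. The missing requirement is thought to be growth, with its demand for ergosterol.

Begin with a 1:50 dilution of each overnight culture in YPAD, shaken at 30 °C for two hours. Introduce the conjugate without changing the medium, taking 1 µM and two hours as starting values. Titrate to the minimum that clearly separates the susceptible control from unstained cells. Wash and resuspend in PBS just before acquisition.

Next, establish the exposure window. The conjugate retains antifungal activity and can promote its own entry, probably by permeabilizing membranes. Follow the susceptible control over time, preferably with a less potent enantiomer in parallel, and choose a time before the two responses part. A steep rise may begin at around two and a half hours, so wells left in probe during a slow plate run could brighten through waiting alone. Stagger small batches to equalize both loading time and the delay after washing. Longer localization work favors the weaker enantiomer.

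Gate single cells, subtract each strain's unstained mean from its stained mean, and average independent runs. A low value is meaningful only if that run's susceptible control is positive. Inspect an aliquot microscopically for the typical endoplasmic reticulum staining. Restrict comparisons to one species, verify efflux by glucose-triggered rhodamine loss from PBS-starved cells, and obtain minimum inhibitory concentrations separately, since intensity is no measure of resistance.

These conditions rest on limited microscopy evidence, and their mechanisms remain untested. When changing instrument, fluorophore or species, first examine both controls in YPAD and in PBS with and without 2% glucose. A cytometer may register faint uptake that images miss.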